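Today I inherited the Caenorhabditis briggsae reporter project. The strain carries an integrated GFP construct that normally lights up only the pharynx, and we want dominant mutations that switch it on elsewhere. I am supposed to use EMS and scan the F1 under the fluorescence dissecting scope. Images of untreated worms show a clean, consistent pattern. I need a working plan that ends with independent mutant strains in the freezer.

A glowing F1 starts with an ethylated guanine in a parental germ cell, but the mutation appears only when that base mispairs, possibly several divisions later. If I treat the customary late L4s or young adults, this can happen within the embryo. I could then pick a fluorescent animal whose germline is unchanged. Treating young larvae allows fixation while the parent's germline is still expanding, so that is my main decision.

1. I will bleach, hatch the eggs overnight without food, and feed the arrested L1s together to exclude older worms.

2. I will give EMS at L2, accepting L1 to L3. The C. elegans guide is 16–24 hours after feeding at 20°C, but I will time this strain's first molt by its pause in pumping and movement. I want larvae about a third of adult length. A pale vulval crescent means I am late, and even eggless adults are out.

3. I will split the parents among many plates and scan repeatedly throughout laying. Few germ cells might suggest huge jackpots, but delayed fixation usually limits a clone to a few animals. Very early treatment may cost roughly a third of the brood.

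4. I will single several candidates from each positive plate, since some will be sterile, and count only one line per plate as independent.

5. I will score every candidate's F2. About three-quarters should show the new pattern if the mother was heterozygous. A wholly mutant brood can mean a homozygote, while none suggests a mosaic.

6. I will divide candidates with mutant F2 by fertile candidates, and treat earlier if the fraction is low.

This reasoning rests on limited C. elegans evidence, with mosaicism inferred and L2 only tentatively better than its neighbors. If I try other stages in briggsae, I will judge them by independent heritable lines per treated parent.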